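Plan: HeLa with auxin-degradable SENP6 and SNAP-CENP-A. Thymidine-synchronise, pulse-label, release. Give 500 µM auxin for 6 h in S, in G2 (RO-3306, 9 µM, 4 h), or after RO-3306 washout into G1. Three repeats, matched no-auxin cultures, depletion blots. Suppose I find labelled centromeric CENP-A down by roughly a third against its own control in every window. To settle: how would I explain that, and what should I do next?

RO-3306 inhibits CDK1, which normally helps keep CENP-A loading switched off until mitotic exit. The G2 cells could therefore start loading early and behave somewhat like G1 cells. Could the apparent loss in every window just reflect turnover during loading? That would require the effect to be confined to cells in which loading is permitted. The S-phase cells never see RO-3306 and lose just as much. The pulse label also follows pre-existing protein, and each no-auxin control shares the drug treatment, so this does not change the reading. Replication dilutes the label between sister centromeres in both arms alike.

Explanation: provided the blots confirm depletion, SENP6 is needed throughout interphase to retain CENP-A already at centromeres. Losing a third within 6 h is fast for a protein that normally persists across divisions. Failed deposition alone cannot explain loss of the old pool, and a purely replication-linked defect cannot explain G1 and G2.

Working model: SENP6 continually trims SUMO chains from centromere proteins that hold CENP-A in place. The effect on CENP-A itself may be indirect.

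Next steps:

1. Follow CENP-C, CENP-T, CENP-I and labelled CENP-A over 0 to 6 h of auxin to see which leaves first.
2. Pull down SUMO2/3 under denaturing conditions and blot for those proteins.
3. Rescue with non-degradable wild-type or catalytically dead SENP6.
4. Deplete RNF4 or inhibit p97 to test whether SUMO-directed ubiquitination and extraction drive the loss.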